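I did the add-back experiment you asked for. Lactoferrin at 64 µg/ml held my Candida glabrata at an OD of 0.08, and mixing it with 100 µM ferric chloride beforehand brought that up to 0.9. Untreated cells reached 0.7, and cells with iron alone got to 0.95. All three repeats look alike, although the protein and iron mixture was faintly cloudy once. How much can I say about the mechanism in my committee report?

You can say that the inhibition is reversed by iron, which supports a role for iron sequestration. Lactoferrin cut the final OD by about 89% without added iron and only 5% with it, so the modest boost from iron alone doesn't explain the rescue.

For the report, I'd write: "Lactoferrin (64 µg/ml) strongly inhibited C. glabrata growth. Preincubation with 100 µM ferric chloride restored growth to about 95% of the iron-only control (n = 3), consistent with inhibition through iron sequestration." Show all four conditions with the individual repeats. Name the supplier and lot, since products with similar iron saturation can differ widely in potency, possibly through their content of antifungal fragments.

Stop short of calling it proof, because premixing could also have altered the protein and blocked a direct action on the cells. For example, iron-loaded lactoferrin resists proteolysis, so it may release fewer such fragments. Your lactoferrin is about 0.8 µM, so iron was in roughly 60-fold excess over its binding sites. The cloudiness was probably ferric hydroxide, possibly with some protein. Mention it briefly, but the clear mixtures gave the same result.

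As the next step, propose titrating freshly prepared iron from 0.5 to 10 µM, added separately to the medium, and comparing iron-free and iron-saturated portions of the same lot, dialysed to remove unbound iron. Rescue near the binding capacity, with inactive saturated protein, would argue against precipitation. Fragments may remain after dialysis, so check by SDS-PAGE at 2 and 100 µg per lane, and test size fractions if you see any. Induction of an iron-uptake gene such as FTR1 would independently show that the cells are short of iron. None of this needs to delay your report.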